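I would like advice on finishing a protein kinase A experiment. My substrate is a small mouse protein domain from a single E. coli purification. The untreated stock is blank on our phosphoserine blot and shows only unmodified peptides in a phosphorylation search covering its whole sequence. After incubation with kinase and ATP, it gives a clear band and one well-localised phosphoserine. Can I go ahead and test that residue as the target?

Yes, go ahead with the ordinary controls. A result like yours becomes ambiguous when the substrate arrives already modified. Bacterial kinases can put phosphate on serine, threonine and tyrosine in a eukaryotic protein with no kinase domain, and phosphatases do not always take it off. That is why blots and site maps are read against untreated material from the same purification. You already have that measurement, and it is negative by both methods, so there is no reason to add a dephosphorylation step.

Using the same stock, repeat the complete reaction next to tubes without ATP, without kinase, without substrate and with inactive kinase. Keep the exposure unsaturated and divide each phospho-signal by the amount of substrate in its lane, where substrate is present. The band should recur only in the complete reaction.

Then change the serine to alanine and compare phosphate incorporation with that of the wild type. If the mutation reduces it, report the residue as a protein kinase A site in vitro.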